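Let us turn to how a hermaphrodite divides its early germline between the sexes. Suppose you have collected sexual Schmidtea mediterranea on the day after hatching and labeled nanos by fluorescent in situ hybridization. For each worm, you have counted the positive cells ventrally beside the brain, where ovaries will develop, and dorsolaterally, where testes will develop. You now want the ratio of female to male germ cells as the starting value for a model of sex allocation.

If you divide one count by the other, your ratio will be roughly two and a half times too high. Only about two fifths of those ventral cells express piwi-1, as germ cells should. The remainder are probably somatic. Essentially all the dorsolateral cells express it, so the error sits in the numerator and cannot cancel. Clean controls will not warn you, because the extra cells really do make nanos RNA.

So label nanos and piwi-1 in separate channels, add DAPI, and count nuclei surrounded by both signals in single optical sections. You need both because piwi-1 also marks neoblasts. Check that nearby neoblasts stain well before you call any cell negative. Then calculate each worm's ratio from its double-positive counts.

Could you use klf4l instead? You would miss nearly half the female germ cells and bias the ratio downward.

If new staining is impossible, use (0.4 × female count) / (1.0 × male count), and call it an estimate. Those factors rest on limited evidence and apply only to day-old sexual animals of this species, so measure your own when you can.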